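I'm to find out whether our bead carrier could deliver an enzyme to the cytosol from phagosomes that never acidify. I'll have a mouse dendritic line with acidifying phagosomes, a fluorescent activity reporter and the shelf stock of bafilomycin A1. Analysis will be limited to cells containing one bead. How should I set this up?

Unequal uptake is the obvious worry, but the one-bead restriction handles that.

My harder problem is making "never" out of an inhibitor. Suppression usually leaves a remainder, which may be all a sensitive process needs. Flies with a supposedly null Draper receptor allele prune their neurons almost normally, probably on leftover protein, whereas a true null disrupts pruning.

My leftover would be proton pumping. Even 0.5 µM bafilomycin can leave slight acidification and permit escape that ammonium chloride stops, so I could approve a carrier that fails at neutral pH. Not every lab sees this, so I must look in our cells.

I'll track matched pHrodo beads throughout the chase, against their starting signal, and calibrate with ionophores. Delivery gets three arms: vehicle, bafilomycin and just enough ammonium chloride to flatten the signal, kept present and checked for reporter interference. I'll pass the carrier only if it delivers under measured neutrality.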